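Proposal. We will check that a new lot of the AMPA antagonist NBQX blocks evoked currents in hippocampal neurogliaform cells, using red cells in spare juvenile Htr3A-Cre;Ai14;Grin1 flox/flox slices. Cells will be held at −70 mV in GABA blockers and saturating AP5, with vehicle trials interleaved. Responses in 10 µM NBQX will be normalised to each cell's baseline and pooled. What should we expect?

Review. Rundown could imitate a block, but the vehicle trials will reveal it.

Pooling cells on the strength of a marker is hazardous when a manipulation misses some of them and the readout depends on which. This cross certainly misses some. Only about one labelled cell in four loses all synaptic NMDA current, and one in two retains an NMDA/AMPA ratio above 1. A study of the deletion would have to classify every cell and use escapers as controls, or risk halving its effect.

Here, though, AP5 silences NMDA receptors in every cell, whether or not Cre has done so. Normalising to baseline also removes differences in starting AMPA amplitude. Escapers will be present but cannot change the verdict on the drug. If the lot is good, expect the evoked current to all but disappear. Pool the red cells and proceed as written.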